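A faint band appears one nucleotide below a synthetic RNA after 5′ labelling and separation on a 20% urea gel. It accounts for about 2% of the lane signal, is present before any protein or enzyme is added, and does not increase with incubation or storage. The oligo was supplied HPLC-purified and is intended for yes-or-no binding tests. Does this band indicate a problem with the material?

No, that is normal for an HPLC-purified RNA, and the material is fine for yes-or-no binding tests.

The band is almost certainly the n−1 product of synthesis, a population of molecules missing one nucleotide. HPLC separates these imperfectly from the full-length oligo, and end labelling followed by a 20% gel readily reveals the remainder. About 2% is well within usual purity specifications. Because it is there from the start and does not grow with incubation or storage, there is no sign of ongoing degradation.

Even if the shorter molecules could not bind at all, you would lose only 2% of your usable probe, which is less than ordinary pipetting error and would not change a binding call. There is no need to repurify or reorder it. Keep the gel image as a record of the starting material, include your usual RNA-only lane, and go ahead with the binding tests.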